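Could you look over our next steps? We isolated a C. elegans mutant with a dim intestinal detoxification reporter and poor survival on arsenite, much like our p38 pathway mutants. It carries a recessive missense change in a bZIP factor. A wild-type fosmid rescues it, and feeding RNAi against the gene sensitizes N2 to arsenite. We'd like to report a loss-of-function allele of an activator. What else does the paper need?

Feed that RNAi to the mutant itself and see whether the reporter comes back. Include wild type, put both strains on empty vector too, and verify knockdown. Brightening would mean the mutant protein actively suppresses expression.

Some factors repress until a kinase turns them into activators. A version that cannot switch is a gain of function, yet it can be recessive and rescuable. Your survival assay cannot distinguish it from absence of the factor, since both block induction. Even brightened worms should recover only toward null survival.

Then do the following:

1. Obtain two independent nulls. Compare wild type, both heterozygotes, both homozygotes and missense/null. Harmful activity is indicated if missense homozygotes and missense/null animals are worse than null homozygotes.
2. Measure several endogenous targets in nulls and N2, with and without arsenite. Lost induction establishes a positive role.
3. Cross a null into the p38 null. Restored basal expression, reversed by adding back the wild-type factor, shows repression without signaling. Together with lost induction, this supports a switch.

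Keep "loss of function" if effective knockdown reverts nothing and the allele is no worse than the null in any readout.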